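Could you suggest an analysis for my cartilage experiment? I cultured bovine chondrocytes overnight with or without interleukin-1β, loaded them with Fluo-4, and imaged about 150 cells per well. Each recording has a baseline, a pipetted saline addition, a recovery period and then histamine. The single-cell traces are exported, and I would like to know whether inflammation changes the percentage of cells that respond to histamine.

A quick analysis could show inflammation lowering histamine sensitivity when it actually raises it. Chondrocytes sense fluid movement. If the cytokine makes some react to pipetting, a saline-derived threshold climbs into the range of real signals and discards histamine responders. Give your threshold an upper limit.

Calculate each ΔF as the smoothed peak minus the baseline just before that addition. Pool the saline values from untreated wells and choose a ceiling, C, above their noise but below clear histamine responses. Fix it before comparing groups, with acquisition settings held constant. Then score histamine responses in each well against:

`cutoff = min(mean saline ΔF + 3 × SD of saline ΔF, C)`

Separately report the percentage whose saline ΔF exceeds C, which measures mechanical sensitivity. Those cells can inflate the histamine count, so repeat the comparison without them, remembering that this selects a subset, and confirm with a histamine antagonist.

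Support for this rule comes from one neuronal culture system. Check that your noise and signals separate, and that moving C modestly preserves your conclusion.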